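Where to tag Tau for cell-surface binding

Fusing a bulky enzyme such as APEX2 to the N-terminus of monomeric Tau can abolish its binding to neuroblastoma cells. That end looks safe because it lies far in sequence from the heparin-binding repeats, but choosing it can leave you with a bait that finds no receptors on cells that do bind Tau.

Fuse APEX2 to the C-terminus instead. This fusion binds efficiently and dose-dependently, although it shouldn't be assumed to keep untagged Tau's affinity or all its partners.

The cause isn't established. The enzyme may mask a membrane-binding region near the N-terminus, or it may alter Tau's overall conformation. A defective protein preparation is also possible. The C-terminal fusion is the sensible choice in each case.

For proximity labeling on primary astrocytes, a workable recipe is to apply 200 nM fusion in cold, serum-free DMEM/F-12 for 30 minutes at 4 °C, then wash cold three times before labeling. Run free APEX2 in parallel.

The orientation effect is known for APEX2 fusions of monomeric recombinant human Tau on SH-SY5Y cells. A different tag and linker design, or a different cell type, might change it. For similar Tau work, start with a C-terminal tag anyway. More generally, a tag can disrupt a ligand's binding, and a bait that doesn't bind cannot reveal receptors. Tau's behavior doesn't tell you which end to tag on other ligands, so compare both. An extra construct and a blot cost much less than a failed screen.

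Before a screen, or before trusting a negative result, incubate your cells with fusion, untagged Tau or free tag at matched doses around 200 nM for 30 minutes at 4 °C. Wash cold, then blot the retained protein beside the inputs and untreated cells.

An N-terminal purification tag is fine if it is cleanly cleaved and removed before the assay, and an N-terminal fusion that already binds like untagged Tau on your cells needs no redesign. Labeling with a fluorescent dye is a workable way to follow fibril uptake into astrocytes.

If your fusion binds like untagged Tau and above free tag, proceed. If neither form of Tau binds, test the assay on cells known to bind it before concluding that yours lack binding sites. If the fusion binds much less than untagged Tau, check its integrity, then move or shrink the tag and retest.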